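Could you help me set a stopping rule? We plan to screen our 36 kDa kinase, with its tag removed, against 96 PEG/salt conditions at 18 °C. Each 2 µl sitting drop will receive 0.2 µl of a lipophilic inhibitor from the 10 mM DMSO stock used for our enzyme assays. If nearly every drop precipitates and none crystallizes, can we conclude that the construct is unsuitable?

All 96 conditions have one step in common, in which a water-shy compound loses most of the solvent that was carrying it. Such compounds can fall out of solution on mixing, even from stocks that behave perfectly in dilute assays.

Your drops will ask salty water with 9% DMSO to hold about 0.9 mM inhibitor. A plate of precipitate could be one solubility failure repeated 96 times, and you might discard a good construct over it.

An inhibitor that dissolves in DMSO can still precipitate enough to block crystal growth, and another stock solvent can rescue it. Try dissolving the powder at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, still adding 0.2 µl per drop. Micelles probably keep the compound dispersed, although the recipe is little tested. Compare both stocks in a few conditions first. Precipitate without protein implicates the inhibitor, while precipitate without inhibitor suggests that the kinase dislikes the vehicle or reservoir. Judge the construct only after screening with a stock that passes both controls.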